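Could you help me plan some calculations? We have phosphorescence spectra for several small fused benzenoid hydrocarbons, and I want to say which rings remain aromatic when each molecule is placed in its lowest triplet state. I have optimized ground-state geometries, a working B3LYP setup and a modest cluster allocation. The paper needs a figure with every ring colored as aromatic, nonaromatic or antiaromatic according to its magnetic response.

Most people would run UB3LYP with gauge-including atomic orbitals (GIAO) and color each ring by the sign of its nucleus-independent chemical shift (NICS). In small acenes, however, this makes triplet NICS(1)zz roughly 10–30 ppm more positive than full π-space CASSCF, which includes nondynamic correlation. Strongly antiaromatic rings keep their color, but nonaromatic ones can get the wrong one, even with ⟨S²⟩ near 2. I would proceed as follows.

1. Run state-optimized CASSCF-GIAO in Dalton at each ground-state geometry, with all valence π electrons and orbitals active. This choice matters most. Fourteen electrons in fourteen orbitals is feasible with 6-311G(d).

2. Identify the triplet by symmetry and dominant configurations, since CASSCF can misorder states.

3. Place a probe 1 Å above each ring center, with z perpendicular to the ring. Calculate NICS(1)zz = −σzz, using only the orbital contribution to the shielding.

4. Color clearly negative rings aromatic, clearly positive rings antiaromatic, and those within a few ppm of zero nonaromatic. Ground-state benzene, at about −27 ppm, sets the scale.

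5. Where CASSCF exceeds your allocation, run both UB3LYP-GIAO and UHF-GIAO with identical geometry and basis, because UHF usually errs the other way. Accept the labels they share. When modest values straddle zero, give both and mark the ring as probably nonaromatic. They are not strict bounds.

6. Check that isotropic NICS(0) and NICS(1) are also near zero for nonaromatic rings. Do not rely on NICS(0)zz, which can stay strongly positive there. If doubt remains, map the isotropic shielding. Strong antiaromaticity gives a deshielded interior, with bond shielding weakened and pushed outward.

The evidence for this bias is limited to small acenes at unrelaxed geometries, and CASSCF itself lacks dynamic correlation. Try all three methods on your smallest compound, but do not subtract the gap from the others, since it varies between molecules.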